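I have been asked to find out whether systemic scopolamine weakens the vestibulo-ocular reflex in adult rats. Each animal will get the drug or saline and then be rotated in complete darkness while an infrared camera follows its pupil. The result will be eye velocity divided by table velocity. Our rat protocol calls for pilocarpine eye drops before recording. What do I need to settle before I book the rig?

I should pilot pilocarpine plus topical brimonidine 0.2%/timolol 0.5%, with the aim of giving identical drops to drug and saline rats. In mice given scopolamine, pilocarpine alone lets the pupil grow too wide to track in darkness, though that knowledge is only anecdotal.

I will give a few scopolamine-treated rats our normal pilocarpine and just enough brimonidine/timolol to cover the eye, then repeat with pilocarpine alone on another day. Throughout each dark session I will log pupil diameter and lost frames. Drops can enter the circulation, so I will also follow alertness and temperature. Nobody can yet tell me whether they alter gain, so a few saline rats will get both regimens on separate days, in balanced order.

Is the combination sure to work? No. It permits tracking in adult mice at 0.3 μg/g scopolamine, but it is unproven in rats.

If pilocarpine alone tracks well throughout, everyone gets that. If the combination lowers control gain, alertness or temperature, I will adjust the dose and pilot again. Otherwise, provided it holds the pupil, every rat gets the combination.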